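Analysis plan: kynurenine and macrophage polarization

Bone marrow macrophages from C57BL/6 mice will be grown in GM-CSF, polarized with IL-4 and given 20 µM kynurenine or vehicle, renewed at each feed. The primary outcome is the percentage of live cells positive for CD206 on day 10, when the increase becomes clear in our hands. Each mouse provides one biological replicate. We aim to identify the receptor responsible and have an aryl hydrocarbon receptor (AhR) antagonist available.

First, cross vehicle, kynurenine and equimolar quinolinate with and without UPF648, which inhibits kynurenine 3-monooxygenase. Macrophages turn kynurenine into quinolinate over days, so an AhR antagonist alone cannot identify the active molecule. Confirm by mass spectrometry that UPF648 lowers quinolinate production.

Within each mouse, compare each metabolite with its matching vehicle. We will infer mediation if inhibition removes kynurenine's effect but spares quinolinate's, and then test the proposed NMDA receptor/Foxo1/PPARγ route. If kynurenine remains active despite verified inhibition, we will pursue direct signaling or another metabolic branch.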